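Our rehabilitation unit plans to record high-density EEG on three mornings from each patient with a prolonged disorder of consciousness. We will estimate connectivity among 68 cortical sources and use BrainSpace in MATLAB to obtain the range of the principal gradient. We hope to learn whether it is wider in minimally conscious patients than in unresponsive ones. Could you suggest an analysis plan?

Build in a test of whether the answer changes with the embedding settings. The reason comes from coarse-grained macaque fMRI, where cosine similarity or a denser matrix exposes anaesthetic effects that the defaults leave nonsignificant, while alpha leaves the verdicts intact. You have a different species, instrument and condition, so only your own comparison can tell you which settings matter.

Commit to the defaults as primary: normalized angle, 10% of connections retained and alpha 0.5. Add five secondary analyses, each with a single change: cosine, 50% retained, 90% retained, alpha 0.1 and alpha 0.9. Treat the patient as the unit in significance tests.

For each version, divide the difference between diagnoses by the standard deviation across recordings. Review movement artefacts and how well each graph holds together. If an alternative shows a consistently greater separation in the same direction among clean, well-connected recordings, specify it ahead of a validation cohort. If none does, claim no sensitivity advantage and present conflicting answers as dependent on processing.

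Put all six analyses in your protocol now, and include each in the final report.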